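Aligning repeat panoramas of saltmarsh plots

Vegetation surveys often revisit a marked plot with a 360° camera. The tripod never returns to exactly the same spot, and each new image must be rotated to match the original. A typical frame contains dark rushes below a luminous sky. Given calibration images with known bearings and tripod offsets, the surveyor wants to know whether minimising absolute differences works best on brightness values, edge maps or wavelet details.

Use greyscale with its sky set to zero as the standard that other encodings must beat. Select the sky with a histogram threshold, checking that bright mud and water are spared. Zero it in the original and repeat images, retain every other value, and verify that sky-to-vegetation contrast decreases. List untreated greyscale alongside it.

Untreated images flatter the alternatives. Their intense skyline tends to pull the alignment towards close rushes, whose outlines change most when the tripod moves. Edge and wavelet filters suppress uniform sky anyway, so outperforming untreated images does not establish that their features help. At 1°/px, removing the sky can turn pixels from nearly the poorest option into one that equals edges and surpasses wavelets.

Evaluate each option at 0.5, 1, 2 and 4°/px, recording the offset where 10% of plots exceed 22.5° of error, and check tighter tolerances too. Look for wavelet gains at high resolution, since downsampling erases the distant detail they exploit. Support for these rankings is largely simulated, so confirm them with the calibration images.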